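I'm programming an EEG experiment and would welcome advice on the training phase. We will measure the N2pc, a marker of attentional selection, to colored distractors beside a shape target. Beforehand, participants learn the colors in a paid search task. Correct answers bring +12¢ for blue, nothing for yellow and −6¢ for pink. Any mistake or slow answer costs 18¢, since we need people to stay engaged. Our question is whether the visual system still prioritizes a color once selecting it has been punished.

Your draft never punishes selecting pink. Subtract the expected payoff of a miss from that of a correct answer, and you get +30¢ for blue, +18¢ for yellow and +12¢ for pink. All three are worth finding, so an N2pc to pink could reflect reinforcement. You need those differences to be positive, zero and negative.

Remove the fine altogether, so that mistakes and timeouts pay zero. Make correct answers to the punished color lose 10¢ with probability 0.8 and win 10¢ with probability 0.2. Mirror this for the rewarded color, and attach nothing to neutral. Rotate color assignments across participants.

Engagement should survive. When told only that they may win or lose money, people mostly continue answering, even where silence would pay better. Try 600 trials, an 800 ms window and a $10 endowment, and plot pilot accuracy and timeouts for each color across blocks.

Accuracy will probably dip for the punished color, leaving fewer chances to learn it. Compensate by drawing every target from the color with the lowest running total of correct answers, with ties settled at random.

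Record EEG during an unpaid shape search containing a rewarded, punished, neutral or no trained distractor. Compare against trained neutral to control for target history. For both N2pc and response time, establish the reward effect, test rewarded against punished, and report a Bayes factor for punished against neutral. Behavioral effects are only a couple of dozen milliseconds at most, so recruit generously and estimate EEG power separately.

Once the cap is off, ask why money came and went. Any reference to color counts as awareness, and about half may qualify. Test whether awareness interacts with distractor type. Intentionally withholding requires spotting the color, which predicts capture, especially in aware participants. Seeing neither capture nor an interaction makes this less plausible, though still possible.

The rationale rests on limited behavioral evidence, so confirm it with your own measure. Unchanged response times cannot settle suppression, and conclusions about small fines do not extend to shock.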